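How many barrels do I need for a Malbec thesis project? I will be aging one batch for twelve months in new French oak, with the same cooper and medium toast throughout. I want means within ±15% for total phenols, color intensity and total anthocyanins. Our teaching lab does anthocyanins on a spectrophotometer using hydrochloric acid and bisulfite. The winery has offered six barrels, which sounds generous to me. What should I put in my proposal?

Six will comfortably cover phenols and color intensity, but anthocyanins measured that way could take dozens.

Your lab estimates them as total color in acid minus scaled color that survives bisulfite. Once roughly half the pigment is polymeric, you are looking at a small difference between larger numbers. The barrel-to-barrel coefficient of variation (CV) can then be 30–50%, about ten times that of your other measures, even with one cooper.

For each measure, find the smallest n for which t × CV/√n is at most 15, using the 95% t value with n − 1 degrees of freedom. A planning CV of 37% gives about 26 barrels. Your six would give ±39%.

I would propose a pilot before asking for twenty more or cutting anthocyanins from the thesis. Borrow samples from individual barrels of comparable year-old Malbec, and run the bisulfite procedure alongside HPLC or the pH-differential assay, which uses your existing spectrophotometer. Those two can have CVs of just 3–10%, and at 10% five barrels suffice.

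All these ranges rest on little data, and the disagreement between assays has no established cause, so let your own CVs set the final count.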